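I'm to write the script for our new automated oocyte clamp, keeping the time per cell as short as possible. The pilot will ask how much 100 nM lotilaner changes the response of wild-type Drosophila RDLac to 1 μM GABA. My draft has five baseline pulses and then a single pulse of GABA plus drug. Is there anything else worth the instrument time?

I need a second drug pulse at least. On first contact, lotilaner makes this peak roughly 30% larger on average, and only the next one drops below baseline. My draft would label an antagonist a potentiator, while averaging both pulses would hide its activity.

I'll use unexposed cells, skip preincubation, and scale each response to baseline five, with about ten cells per treatment. Separate controls get 100 nM inactive enantiomer or fipronil, which blocks immediately despite its similar preincubation IC50. I'll export every pulse individually and give potency its own script.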